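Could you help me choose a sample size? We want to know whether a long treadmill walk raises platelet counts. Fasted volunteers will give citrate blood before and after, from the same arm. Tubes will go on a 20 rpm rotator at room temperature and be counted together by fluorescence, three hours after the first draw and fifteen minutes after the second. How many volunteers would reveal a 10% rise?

Before choosing a number, notice that your two samples wait for different times with their components still active. Whatever can react goes on reacting, so the older sample retains less of its original form. Plant biologists meet this when roots cut up a chitin fragment applied to them, leaving less than the nominal dose within minutes.

Your disappearing form is the single platelet, which joins clumps that the analyser doesn't count properly. Expect the first tube to lose about 30% and the second about 11%. That alone gives an apparent rise of over a quarter, and more volunteers would only make it more convincing.

Gentle rotation roughly doubles the three-hour loss in citrate, so a mildly low baseline would probably belong to a normal volunteer. Magnesium sulfate is no escape, since it loses about as much when rotated. Use EDTA, in which rotated counts barely move, for everyone who doesn't clump in it. If you need citrate, count each tube immediately and multiply by 1.1 for dilution. Then base your sample size on the paired differences from a pilot handled that way.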